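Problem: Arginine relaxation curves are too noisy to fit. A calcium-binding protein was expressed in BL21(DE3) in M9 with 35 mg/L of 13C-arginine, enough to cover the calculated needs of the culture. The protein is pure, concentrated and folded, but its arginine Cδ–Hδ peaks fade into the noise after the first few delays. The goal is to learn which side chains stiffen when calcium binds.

Most people first add scans, but doubling the signal-to-noise ratio takes four times as long, and this sample probably contains little label. Although arginine inhibits its own synthesis, a budget based on biomass underestimates the requirement, even with glucose and ammonium present. Incorporation follows a sigmoid, remaining low up to about 40 mg/L and passing 85% at 80–120 mg/L.

Remake the sample with 80 mg/L of free arginine, or 100–120 mg/L for margin. Multiply the mass by 1.2 for the hydrochloride. If supplies are short, grow less culture at that concentration. Add the label at an OD600 of about 0.6, induce 30 minutes later, and express for about three hours at 37 °C.

Results differ between laboratories, so verify enrichment before repeating the relaxation series. Record 1H–13C HSQC spectra of the new sample and a concentrated unlabeled reference. The labeled fraction is approximately 0.011 × R/s, averaged over arginines, where R is the labeled-to-reference Cδ–Hδ height ratio and s is the mean of that ratio for natural-abundance methyl peaks.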